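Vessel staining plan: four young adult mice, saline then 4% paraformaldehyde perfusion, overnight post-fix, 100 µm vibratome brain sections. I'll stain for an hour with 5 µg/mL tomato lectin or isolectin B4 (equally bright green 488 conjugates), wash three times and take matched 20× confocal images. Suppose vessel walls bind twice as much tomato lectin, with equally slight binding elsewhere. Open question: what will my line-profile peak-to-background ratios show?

Let's trace the signal from the vessel wall to the line profile. Saline clears most of the blood, removing red cells that could glow or bind lectin. Fixation holds the wall's glycoproteins in place but adds some green autofluorescence. Lectin then diffuses in from the cut faces, and the washes remove unbound material. After only an hour, the middle of a 100 µm section may be understained, and light from there also scatters more. That could obscure a twofold difference if we compared different depths, but it should matter little in matched planes near the surface.

At the detector, lectin light joins the tissue's own glow. We'll call the isolectin wall signal S and the shared background B, which includes autofluorescence and the slight off-vessel binding. Our ratios are (S + B)/B for isolectin and (2S + B)/B for tomato lectin. For illustration, if S is five times B, we get 6 and 11. If S only equals B, we still get 2 and 3.

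Could autofluorescence hide the difference? It would have to be several times the wall signal, or be concentrated in the walls at similar strength. Young adult brain has little lipofuscin, overnight paraformaldehyde usually gives a modest diffuse glow, and autofluorescent elastin lies mainly in arteries. Well-stained capillaries should stand clearly above this, and both stains share the same background. An unstained section will show us its size.

So we should see clearly higher peak-to-background ratios with tomato lectin, approaching but somewhat below twice those with isolectin B4, roughly 1.7 to 1.9 times with good staining. We should draw profiles across similarly sized vessels at matched depths, keep the tomato peaks unsaturated and remove any detector offset. If we subtract local background from each peak before dividing, the difference should be close to twofold.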